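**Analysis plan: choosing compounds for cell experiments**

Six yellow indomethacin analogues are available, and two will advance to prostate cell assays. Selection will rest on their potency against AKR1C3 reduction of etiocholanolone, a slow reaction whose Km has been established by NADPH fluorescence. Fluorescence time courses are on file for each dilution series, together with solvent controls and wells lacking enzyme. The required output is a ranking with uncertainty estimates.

Rank the compounds using product measured by GC-MS in stopped reactions. The analogues may dim NADPH fluorescence to different degrees, so ranking the existing slopes could reward optical interference. With turnover this slow, blank signal loss can exceed that of inhibited reactions despite a sound Km. Compound-specific NADPH calibration would leave the resulting rates negative.

Each series will be repeated in triplicate with 7 µM substrate and both types of control. Cold acetonitrile will stop the reactions at a common time within the verified linear range. After addition of methyltestosterone, extraction and silylation, the diol product will be quantified from internal-standard ratios against authentic material. Acceptance requires product-free blanks and resolved substrate and product peaks.

Rates will be normalised to solvent controls and fitted to activity = 100/[1 + ([I]/IC50)^h], with slope factor h. The two lowest IC50 values will determine selection, with confidence intervals reported and close contenders retested. Values near the enzyme concentration will be flagged as poorly distinguishable.

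Interference is known only for the parent drug, so fluorescence will also be recorded from these wells for comparison.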